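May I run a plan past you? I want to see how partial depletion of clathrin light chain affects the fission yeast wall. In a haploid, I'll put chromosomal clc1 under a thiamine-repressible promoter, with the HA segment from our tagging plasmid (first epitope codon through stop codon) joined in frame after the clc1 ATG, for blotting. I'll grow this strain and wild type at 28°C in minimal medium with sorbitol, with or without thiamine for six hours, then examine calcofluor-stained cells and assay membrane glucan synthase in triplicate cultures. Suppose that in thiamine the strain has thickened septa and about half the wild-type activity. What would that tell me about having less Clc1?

Before interpreting the wall, follow a ribosome through your construct. It starts at the clc1 ATG, reads the HA segment, and then meets the stop codon you have carried over from the plasmid. Being in frame does not help, because translation ends before the light chain sequence. You would make a short HA peptide, and any downstream reinitiation would probably give little or no functional protein. Since this is the only copy in a haploid, the strain should be effectively a clc1 null, with or without thiamine.

An amino-terminal tag could in principle impair a light chain, but a small epitope is often tolerated, and here there would be no fusion protein to impair. Removing the stop codon comes first.

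Your readouts would not reveal the mistake. Calcofluor reports wall material and septum shape, and the synthase assay reports activity recovered in membranes. Neither measures Clc1, and both could change in cells that have always lacked it. Sorbitol can keep such wall-defective cells alive, so obtaining a growing strain would not reassure me. The telling results would be similarly thick septa and low activity without thiamine, and no HA-Clc1 band in either condition. In a working depletion strain, that band would be present and then fade as the defects appeared.

As designed, the result would most likely reflect chronic absence of Clc1 and would tell you nothing specific about partial depletion over six hours. Rebuild the construct with the HA segment lacking its stop codon, and sequence through both junctions. Then confirm a fusion of the expected size, check that the strain resembles wild type without thiamine, including growth without sorbitol, and measure how much protein remains after repression. Defects that appear only on repression could then be attributed to having less Clc1.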